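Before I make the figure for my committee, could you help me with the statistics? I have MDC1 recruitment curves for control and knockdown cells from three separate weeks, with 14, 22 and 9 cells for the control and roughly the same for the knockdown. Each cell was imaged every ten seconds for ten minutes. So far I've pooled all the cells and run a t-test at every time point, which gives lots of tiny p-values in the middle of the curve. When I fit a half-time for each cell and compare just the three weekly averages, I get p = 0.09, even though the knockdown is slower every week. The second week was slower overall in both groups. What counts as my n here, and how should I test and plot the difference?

Your n is three, the independent experiments, and I'd use a paired t-test on the weekly values. Cells from the same week aren't independent replicates, so pooling exaggerates significance, and testing every time point adds about sixty correlated comparisons. If your 0.09 came from an unpaired test, the slow second week was counted as noise, which pairing corrects.

1. Fit each cell's half-time as before, checking that the curves plateau. Otherwise, the half-times will be unreliable.
2. Take logs and average within each week and condition, since slowing is usually proportional. Weight the weeks equally.
3. Run a two-tailed paired t-test on the three pairs. Back-transform the mean difference and its 95% confidence interval to report a fold change.
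4. Plot the recruitment curves as the average of the weekly means, with their SD. Alongside, show individual half-times as faint dots coloured by week, overlaid with weekly geometric means joined in pairs. Give both cell and experiment counts in the legend.

If the test was already paired, report 0.09 with the effect size and say that the knockdown was slower in all three experiments, which is perfectly respectable for a committee. For publication, use this variability to plan more replicates, fixing the number beforehand. Extra weeks will help more than extra cells.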